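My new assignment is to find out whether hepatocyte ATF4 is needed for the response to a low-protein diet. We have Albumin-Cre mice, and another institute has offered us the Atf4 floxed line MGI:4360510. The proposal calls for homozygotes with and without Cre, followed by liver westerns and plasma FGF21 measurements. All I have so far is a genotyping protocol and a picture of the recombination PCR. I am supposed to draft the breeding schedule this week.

An ATF4 band appears only if the gene is transcribed, the RNA is properly spliced, and stress boosts its translation. Cre is meant to be the only thing that breaks this chain. But the cassette is present in every cell from conception, and in this allele it reportedly wrecks the donor site after exon 1. My controls could be null already, with both PCRs looking perfect. I would see no difference and wrongly dismiss ATF4.

The evidence is thin, with protein examined only in sensory ganglia from one colony. Still, liver probably suffers too, so I'll assume a null until shown otherwise.

Before importing anything, I'll ask the donors how their homozygotes compare with wild types, request DNA and tissue, and read later users' methods. I'll sequence through both insertions and align them to the reference, including the splice sites of noncoding exons. I can't count on cassette removal to mend a junction.

If we still want the mice, the first cross will be heterozygote by heterozygote, without Cre. I'll test the weaned homozygote fraction against a quarter and record survival, weight and eye size.

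The result that settles it is induced protein. I'll put thapsigargin on hepatocytes from several homozygotes and wild-type littermates, subtract blot background, normalize to loading, and take homozygote over wild type. The spread among wild types will tell me whether a shortfall is real. Xbp1 splicing will show that the drug worked, Asns and Trib3 will report downstream activity, and RT-PCR will test the suspect junction. Empty wild-type lanes would send me back to the assay.

Near one, with healthy mice and protein loss after Cre, I keep the proposal. Partway down, I need wild types throughout. Near zero, the line can only answer whole-body questions. Since that is what I expect, I'll price a validated allele and liver-directed knockdown today.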